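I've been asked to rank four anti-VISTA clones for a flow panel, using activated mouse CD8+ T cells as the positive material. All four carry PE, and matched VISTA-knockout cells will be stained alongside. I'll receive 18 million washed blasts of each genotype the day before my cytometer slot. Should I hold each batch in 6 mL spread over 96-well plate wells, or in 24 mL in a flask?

Nonspecific binding is the standard worry with unfamiliar clones, but the knockouts will expose that. I'm less sure about calling something a positive control today and using it tomorrow. Living reference material can change with the way it's kept, and when it stops being positive, the blame falls on whatever is being tested against it.

My two options differ fourfold in concentration: 3 × 10⁶/mL in the plate, and 0.75 × 10⁶/mL in the flask. The flask looks kinder to the cells. But if the antigen disappears there, wild type will overlap knockout with every clone, and I'll either reject four usable antibodies or rank them on noise.

I couldn't deduce which option is safe, since the mechanism is unknown. It's simply an observed property of activated mouse CD8+ cells that they lose surface VISTA within a day below about 3 × 10⁶/mL, and retain it for at least 72 hours when kept dense. Activation would be an easy thing to blame, but activated cells can express it for weeks.

So I'll use the plate, with 200 µL and 6 × 10⁵ live cells per well, making thirty wells per genotype. If the live count comes up short, I'll cut the volume to match. I'll watch the medium color and exchange part of it at constant volume if needed. Because the threshold comes from one laboratory and I'm right on it, I'll also concentrate a few wells to 5 × 10⁶/mL for comparison. The cells will stay dense until the moment I stain them.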